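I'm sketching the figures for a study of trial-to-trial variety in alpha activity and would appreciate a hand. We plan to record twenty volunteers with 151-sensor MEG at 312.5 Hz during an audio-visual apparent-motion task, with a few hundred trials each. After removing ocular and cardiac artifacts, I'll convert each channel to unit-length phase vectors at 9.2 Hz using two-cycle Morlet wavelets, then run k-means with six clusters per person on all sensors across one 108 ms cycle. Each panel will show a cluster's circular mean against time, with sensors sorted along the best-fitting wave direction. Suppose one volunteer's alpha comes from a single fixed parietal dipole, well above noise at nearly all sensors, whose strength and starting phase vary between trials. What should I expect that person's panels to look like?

A fixed dipole gives every sensor the same time course, multiplied by a positive or negative constant. Its two field lobes are therefore internally synchronous and 180 degrees apart.

If the panels misleadingly showed travel despite clean data, phase extraction would be one suspect. However, the same wavelet acts on every channel, and normalising length preserves phase, so neither creates intermediate lags. Noise could supply them near the field's null line, but few sensors are that weak here. The direction fit is another suspect, since it can fit a slope to a 180 degree step. Sorting only rearranges the measured rows, though, and cannot turn that step into a ramp.

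With strength removed, starting phase is the main difference left for k-means to divide. If it is evenly distributed, the clusters will lie roughly 60 degrees, or 18 ms, apart.

Expect six time-shifted copies of one standing pattern. Each panel should show two blocks of sensors cycling in antiphase, with an abrupt boundary and perhaps a few noisy or interleaved rows. Plotted as the cosine of phase, this will resemble a checkerboard, without smooth diagonal bands. Rotating each cluster to a common reference phase should make the panels nearly identical.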